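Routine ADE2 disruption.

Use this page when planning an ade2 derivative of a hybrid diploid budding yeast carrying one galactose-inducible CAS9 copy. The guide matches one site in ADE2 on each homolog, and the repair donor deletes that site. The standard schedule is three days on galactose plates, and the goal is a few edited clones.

1. Keep the three-day schedule. Long induction kills nearly all such diploids, leaving mostly survivors without CAS9, when the guide attacks dispersed Ty1 repeats. Here the donor removes the target, so cutting there ends once both homologs are edited.
2. Introduce the guide and donor, then plate on galactose to induce Cas9. Include adenine, because edited cells need it.
3. Pick red colonies, since ade2 cells accumulate pigment when adenine is limited.
4. Streak for pure clones, genotype the edit as usual and freeze the correct ones.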